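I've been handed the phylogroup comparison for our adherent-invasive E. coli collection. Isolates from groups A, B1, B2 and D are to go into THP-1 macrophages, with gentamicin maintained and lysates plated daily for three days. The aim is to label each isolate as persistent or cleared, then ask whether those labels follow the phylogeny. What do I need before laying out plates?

My tree will only be as good as its labels. Some of these bacteria exit dying THP-1 cells alive, and under gentamicin I would score them as cleared. A normal metabolic reading wouldn't warn me. Exit occurs in several phylogroups, including among good survivors, so one representative per group won't do.

Each day, especially during the steepest decline, I'll rinse twice with PBS, plate the last rinse for carryover, and give wells 2 h in 1 mL of antibiotic-free RPMI. Then I'll plate the bacteria spun down from that medium and the matching 1% Triton lysate. Release is the medium's fraction of the combined colonies.

Any growth in the medium could pass for a lineage difference. For each isolate I'll take spare supernatant at 20 min, gently spin away macrophages, and compare colonies before and after 2 h at 37 °C. Turbidity would miss those early divisions. If numbers climb, I'll try a 20 min window and make sure release still shows.

Poor survivors with high release will get their own category on the tree, outside the cleared group.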